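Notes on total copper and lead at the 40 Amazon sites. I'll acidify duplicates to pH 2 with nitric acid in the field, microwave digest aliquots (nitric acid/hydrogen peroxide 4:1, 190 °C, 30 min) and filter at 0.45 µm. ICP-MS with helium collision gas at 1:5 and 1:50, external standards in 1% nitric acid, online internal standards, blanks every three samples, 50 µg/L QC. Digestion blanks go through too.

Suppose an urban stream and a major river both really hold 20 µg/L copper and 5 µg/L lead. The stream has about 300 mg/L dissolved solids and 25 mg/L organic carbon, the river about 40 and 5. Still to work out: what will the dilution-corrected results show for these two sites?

The stream carries about seven times the dissolved solids and five times the organic carbon of the river, while the standards are in clean acid. That raises the question of whether its matrix could shift the metal signals enough to create a false difference between sites.

The amounts reaching the plasma are too small. At 1:5, the stream contributes at most 60 mg/L dissolved solids, and at 1:50 only 6 mg/L, before counting any dilution from the digestion reagents. The usual working limit for ICP-MS is roughly 2,000 mg/L. Organic carbon would be only 5 mg/L at 1:5 even if none were destroyed, and nitric acid and peroxide at 190 °C will oxidise most of it. Helium collision gas reduces the sodium-argon overlap on copper-63, and the online internal standards correct modest changes in sensitivity. Residual digestion acid is the same for both sites and is also tracked by those internal standards. Any remaining matrix bias should be a few percent at most, within ordinary analytical scatter.

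Leaving aside the digestion volume factor, both samples will present 4 µg/L copper and 1 µg/L lead at 1:5, and 0.4 and 0.1 µg/L at 1:50. The 1:5 readings are the ones to report, since they sit further above the digestion blanks. The 1:50 readings should agree after correction, with more scatter, particularly for lead.

Both sites should therefore come out at about 20 µg/L copper and 5 µg/L lead after blank subtraction and dilution correction, within roughly 5 to 10%, with no meaningful difference between the stream and the river.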